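When you collect something, what else comes with it? Spin down the tiny vesicles released by flavivirus-infected cells and you also collect virus particles, whose RNA then looks like vesicle cargo. An RNA-digesting enzyme alone won't help, because intact virus shields its genome until moderate heat opens it.

Or take neuromelanin, a brain pigment. So little dissolves that loosely attached compounds loom large in its first NMR spectrum, even after washing. They give themselves away by fading when you extract the pellet again. In both cases, travelling together has been mistaken for belonging together.

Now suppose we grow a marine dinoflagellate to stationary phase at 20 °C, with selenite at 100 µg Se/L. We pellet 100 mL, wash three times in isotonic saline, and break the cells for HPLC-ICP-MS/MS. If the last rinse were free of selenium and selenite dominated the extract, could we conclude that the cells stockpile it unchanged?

Our cells are the vesicles, and selenite on their surfaces is the accompanying viral RNA. Like the pigment's contaminants, it can outlast washing and then appear in the extract. Your clean rinse only tells you that nothing more is coming off in saline. So internal selenite will read high, the organic share will read low, and the stockpile may not exist.

We can't digest this passenger away, and we must remove it before the cells are opened. What works is a particular fact about selenite: phosphate takes off some that saline leaves, probably by competition, while organic selenium largely stays put. Put 25 mM sodium phosphate into cold 0.6 M NaCl with 2.4 mM bicarbonate, at pH 7.5, and use it for all three centrifugal washes. Then look at the extracts, wash by wash, for selenite flattening out beside steady organic peaks. Report what remains as putative, wash-resistant selenite.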